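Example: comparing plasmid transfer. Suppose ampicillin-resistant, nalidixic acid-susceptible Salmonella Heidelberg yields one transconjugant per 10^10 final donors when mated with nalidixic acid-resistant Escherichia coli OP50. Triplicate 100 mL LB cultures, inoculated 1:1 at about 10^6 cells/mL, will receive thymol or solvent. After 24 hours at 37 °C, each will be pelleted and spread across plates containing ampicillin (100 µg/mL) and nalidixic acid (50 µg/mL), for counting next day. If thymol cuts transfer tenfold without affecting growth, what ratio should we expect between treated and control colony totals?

Only nalidixic acid stops the donor growing on these plates, and a single gyrA mutation can overcome it. Would such mutants rival the transconjugants? At roughly 10^9 donors/mL, each culture holds 10^11 donors, giving about ten transconjugants in the control and one with thymol. Spontaneous resistance, at roughly 10^-9 to 10^-8, adds 100 to 1,000 donor colonies to both.

The expected treated-to-control ratio is therefore about 0.9 to 1, and variation in mutant numbers between cultures will swamp the tenfold fall in transfer. To measure that fall, plate donor-only and recipient-only controls, distinguish E. coli from Salmonella on chromogenic agar containing both antibiotics, and count only E. coli confirmed to carry the plasmid.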